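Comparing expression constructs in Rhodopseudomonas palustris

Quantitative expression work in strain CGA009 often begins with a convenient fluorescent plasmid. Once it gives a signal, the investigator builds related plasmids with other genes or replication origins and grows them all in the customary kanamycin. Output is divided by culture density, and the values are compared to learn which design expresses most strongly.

A hasty comparison mistakes missing plasmids for weak expression. Kanamycin equals gentamicin for pBBR1 carrying mRFP, but substituting lacZ or an RSF1010 origin can leave fewer plasmids than chromosomes. Start with gentamicin at 300 µg/mL and, because replication behind this advice is modest, verify it. Time the arrest of wild-type growth, then plate without antibiotic for ten days. Good selection acts quickly and leaves no survivors. Next, run qPCR on mid-exponential total DNA from cells carrying the exact construct. Divide marker copies by chromosomal dxs copies, and change markers if the result is below one.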